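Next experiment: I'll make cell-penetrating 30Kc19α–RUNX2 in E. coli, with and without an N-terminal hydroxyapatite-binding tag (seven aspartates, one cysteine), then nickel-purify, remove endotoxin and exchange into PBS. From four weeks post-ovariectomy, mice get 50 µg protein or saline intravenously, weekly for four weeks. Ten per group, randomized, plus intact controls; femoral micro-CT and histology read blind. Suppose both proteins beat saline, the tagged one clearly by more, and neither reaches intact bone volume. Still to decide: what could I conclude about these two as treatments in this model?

The first thing I'd consider is whether the tag changes more than delivery. Seven aspartates add only about 1% to a protein of roughly 70 kDa, so the molar doses are essentially equal, but their charge could alter cell entry or RUNX2 activity, and the cysteine could form dimers. Extra negative charge seems likelier to hinder uptake than to help it. Even a large potency change, though, would be a property of the tagged treatment. It would alter why that protein won without altering the ranking.

Next is whether exposure saturates or runs out. As rough estimates, 50 µg is 0.7 nmol, giving an initial 0.7 µM in a millilitre of plasma. Accessible bone mineral should have far more binding capacity than that. Free protein probably clears within hours, against 168 hours between doses, and antibodies could blunt the last two injections. However, differentiation can outlast a brief signal, and four weeks allows measurable trabecular formation in mice. These limits could reduce the benefit, but would not create an advantage over saline.

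Timing matters to the wording. Much trabecular loss occurs in the first four weeks after ovariectomy, and it continues more slowly during your dosing period. Higher final bone volume could therefore reflect rebuilding, slower loss or both. Claiming regained bone would need a week-four baseline, with dynamic labelling to show increased formation.

On your supposed result, you can conclude that both proteins improve femoral bone volume relative to saline in ovariectomized mice, that the tagged one is the more effective treatment at 50 µg weekly for four weeks, and that neither normalizes bone volume on that schedule. Your design supports all three. Attributing the advantage specifically to bone targeting would be a further claim, needing biodistribution and a side-by-side differentiation assay, but the treatment comparison stands without them.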